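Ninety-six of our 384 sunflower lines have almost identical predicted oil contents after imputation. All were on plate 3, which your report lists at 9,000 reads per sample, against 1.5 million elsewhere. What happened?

Plate 3 effectively failed. With 0.6% of the usual reads, imputation filled in nearly average genotypes, giving nearly identical predictions. We should have flagged those lines. Please disregard their predictions and refit using the other 288.

The likely causes, in order, are:

1. Library preparation failed. If the library is weak or mostly adapter dimer, it needs remaking.
2. The plate was underpooled. A healthy library just needs requantifying and resequencing.
3. The indexes were entered incorrectly. Roughly 140 million extra unassigned reads would reveal this, and demultiplexing again would recover them.
4. Extraction failed. Low or degraded DNA calls for fresh extractions.

Ask us to check unassigned reads first, since that needs no lab work. If selections cannot wait, keep all 96 or rank them by NIR or NMR seed oil.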